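Under an electrode, many neurons in a supposedly spared region of a knockout mouse can lack the targeted receptor's currents. The animal nevertheless behaves normally, possibly because the neurons that retain the receptor can handle the tasks.

Similarly, Campylobacter bacteria with partly faulty flagella can clump and settle as well as healthy ones in plain broth. Added detergent uncovers the fault, perhaps by reducing stickiness. In both examples, full marks seem attainable with incomplete equipment.

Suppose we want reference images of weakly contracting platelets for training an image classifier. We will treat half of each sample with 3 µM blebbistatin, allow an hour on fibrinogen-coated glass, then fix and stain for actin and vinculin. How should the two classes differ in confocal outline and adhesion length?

These features record overall success at a task, which stops tracking capacity once capacity is sufficient.

| System | What falls | What holds |
|---|---|---|
| Mouse | Responsive neurons | Behaviour |
| Bacterium | Flagellar function | Settling |
| Platelet | Myosin force | Shape |

Expect nearly indistinguishable classes, apparently because normal architecture needs little myosin activity. The classifier's failure could be mistaken for the drug's.

What does change must be learned separately: mild inhibition loosens molecular packing, although adhesions stay about as long. Collect super-resolution data and train on these measurements:

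- STORM should show increased vinculin nanocluster area and reduced density.
- STED should show reduced F-actin intensity per bundle width.
- STED of co-stained myosin IIA should show dimmer clusters.

Stain and image both classes together with identical settings, using 20 to 50 cells per condition from each donor.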